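When does a strong signal mean something other than it seems to? Bacterial material in the colon wall indicates a leaking gut in rhesus macaques. Healthy green monkeys can carry as much as some sick macaques behind an unbroken lining, possibly because their immune cells hold on to it.

A broad halo around a colony on oil-misted agar suggests a potent surfactant. But it also reflects how far the molecules move, which probably explains why the broadest halo needn't belong to the most active extract. In both cases, a side trait can push the wrong subject up the scale.

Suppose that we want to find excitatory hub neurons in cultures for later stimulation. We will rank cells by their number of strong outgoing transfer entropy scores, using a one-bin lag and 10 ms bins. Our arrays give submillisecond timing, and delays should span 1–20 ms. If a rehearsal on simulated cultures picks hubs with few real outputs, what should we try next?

Look for a side trait that raises this ranking too. Where the monkeys may have retention and the colonies mobility, a neuron may tend to fire just before others fall quiet. Transfer entropy credits that pattern, despite accounting for the target's past. Even among excitatory model neurons, many top pairs can be anticorrelated, and most of these are unconnected, so a cell with many such partners could pose as a hub.

No separate baseline or second assay is needed to test this suspicion. Separate the high scores by sign before counting outputs:

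1. Rebin at about 1 ms and scan lags across the expected delays, since a true synapse can look negative at the wrong lag.
2. Give each score the sign of the correlation at that pair's cross-correlation peak.
3. Record the negative fraction of the tail, and of each supposed hub's outputs.
4. Discard negative pairs, without calling them inhibitory, and rank the cells again.
5. Because scanning with signing is untested, check the new hubs against the simulated wiring before choosing cells to stimulate.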